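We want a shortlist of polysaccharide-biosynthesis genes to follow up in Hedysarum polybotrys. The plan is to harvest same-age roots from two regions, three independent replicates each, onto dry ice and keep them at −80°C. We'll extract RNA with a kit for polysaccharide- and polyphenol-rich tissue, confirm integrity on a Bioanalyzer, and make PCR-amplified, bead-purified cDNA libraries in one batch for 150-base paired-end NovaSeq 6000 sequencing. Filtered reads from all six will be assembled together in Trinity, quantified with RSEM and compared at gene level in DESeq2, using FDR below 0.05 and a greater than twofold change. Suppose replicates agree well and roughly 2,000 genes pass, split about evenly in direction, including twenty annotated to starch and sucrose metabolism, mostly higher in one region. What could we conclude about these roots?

PCR, bead cleanup and read assignment all favour some transcripts over others, so I would first ask whether they could create the difference. PCR biases by GC content and beads by fragment length, but each gene is compared with itself in libraries made together. A false hit would need a twofold bias that consistently tracks region. Carried-over polysaccharides or phenolics could supply one by inhibiting enzymes, but your kit and successive cleanups make that unlikely, and normalisation absorbs any general loss of yield.

Trinity could also split divergent regional alleles into separate genes, producing apparent changes in opposite directions. Joint assembly and gene-level counting limit this, so it should affect occasional candidates, not the bulk of 2,000. Check your twenty for near-identical partners changing the opposite way.

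You could conclude that these roots differ substantially in gene expression at harvest, and that the twenty are a reasonable shortlist, mostly more highly expressed in one region. That would not establish pathway enrichment or greater polysaccharide production, since the annotation includes degradative enzymes, nor would it separate genotype from growing conditions. Prioritise sucrose synthases, nucleotide-sugar enzymes and glycosyltransferases, confirm them by qPCR, and measure starch and non-starch polysaccharides in the same roots.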